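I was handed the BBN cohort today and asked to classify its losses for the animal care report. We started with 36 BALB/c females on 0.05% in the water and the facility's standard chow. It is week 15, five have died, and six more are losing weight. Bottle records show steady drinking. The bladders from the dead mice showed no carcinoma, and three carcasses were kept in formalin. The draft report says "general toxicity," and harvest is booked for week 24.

I cannot infer toxicity from those bladders. In females of this strain on chow, BBN mostly causes cancer in the renal pelvis and ureter. I will write "suspected upper tract urothelial carcinoma, pending histology." Steady drinking argues against water avoidance. I will leave out renal failure, which is unproven.

First I need both kidneys and both whole ureters from the saved carcasses, sectioned even if unremarkable, since one side alone may be affected. Every later necropsy gets the same sampling plus the bladder, with untreated mice as the normal reference. If declining animals lack invasive tumors, I must look elsewhere, especially as the evidence for this pattern is thin.

Week 24 is too late. I will have the veterinarian assess the six today, watch everyone for hunching and hematuria, and request harvest near week 17. The chow stays unchanged because diet can alter the site.

I will tally bladder and upper tract cancer separately, counting bilateral cases once. The two discarded carcasses enter my upper tract bounds first as negatives, then as positives.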